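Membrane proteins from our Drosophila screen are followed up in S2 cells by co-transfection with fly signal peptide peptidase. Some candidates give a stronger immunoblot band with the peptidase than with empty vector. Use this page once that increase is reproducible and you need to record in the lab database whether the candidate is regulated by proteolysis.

1. Transfect a PAL-motif mutant alongside vector, wild type, and both catalytic aspartate mutants. The aspartates may also help bind and shield an uncleaved candidate, so classification requires an inactive enzyme that still has them.

2. Confirm that the PAL mutant is normally expressed and localized but cannot process a known substrate. Try another substitution if necessary, because residual activity would spoil the comparison.

3. Score normalized bands as R = (mutant − vector)/(wild type − vector), with uncertainty across replicates. This gives the fraction of the increase retained.

4. Measure co-immunoprecipitated peptidase per unit of candidate recovered, because any of these mutations might weaken binding.

5. Enter "cleavage not required" if any inactive mutant has R near one. Enter "proteolysis favored" if all lose the increase yet still bind. Enter "unresolved" if all lose binding too, or if only aspartate mutants were tested and failed.

6. Check mRNA and ideally turnover before adding "stabilized," since synthesis could have risen.

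The precedent is one mammalian pair, so these controls must establish what happens with the fly enzyme.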